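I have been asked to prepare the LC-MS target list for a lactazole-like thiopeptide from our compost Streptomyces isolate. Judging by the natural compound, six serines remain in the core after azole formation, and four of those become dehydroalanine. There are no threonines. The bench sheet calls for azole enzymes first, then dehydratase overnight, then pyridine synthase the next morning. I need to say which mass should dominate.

The dehydratase gets a whole night without the pyridine synthase. Nothing closes the ring, so even normally spared serines have time to react, and preinstalled azoles should not stop them. I will therefore count six water losses, putting my main target 36.02 Da below native. A heavy product would be my guess only if the last two enzymes went in together. I am extrapolating from lactazole, so I will check the linear intermediate for a 108.07 Da loss, then extract every dehydration state from three to six.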